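A gold nanoparticle can carry several biotin groups and still pick up almost no streptavidin, a protein that ordinarily grips biotin tightly. This happens when the biotin tethers are no longer than the dense polymer coat, which probably engulfs them. A shorter coat greatly improves binding.

Blot users meet a related problem with the sugar-coated protein α2δ1. An antibody against an internal stretch detects it alongside one receptor subunit but misses it alongside others, possibly because of those sugars. An antibody against one end finds it with all of them. Neither failure to bind means that the target has gone.

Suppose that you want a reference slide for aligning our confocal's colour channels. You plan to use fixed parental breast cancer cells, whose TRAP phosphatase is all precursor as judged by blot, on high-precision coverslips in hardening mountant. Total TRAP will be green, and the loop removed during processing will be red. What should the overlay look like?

Predicting a perfect overlay assumes that two sites on one molecule are equally reachable everywhere. Local surroundings can screen one and spare the other. Your loop is in the position of the biotin or the internal stretch, while the total antibody provides the second view. The likely screen here is a fold or partner, which a blot removes, unlike sugars. A good loop band therefore guarantees nothing about staining.

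Be prepared for green vesicles against diffuse red. You could mistake this for an optical fault or for pockets of cleaved enzyme.

This pattern occurs without detectable cleaved TRAP, probably because vesicular precursor hides its loop, though the evidence is limited to one cell background. Align the channels with multicolour beads. Keep these cells as the control for any attempt to locate cleaved TRAP: verify them on a reducing blot and use identical staining and acquisition settings. If they show green-only vesicles, do not assign an isoform to such vesicles in your other samples.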